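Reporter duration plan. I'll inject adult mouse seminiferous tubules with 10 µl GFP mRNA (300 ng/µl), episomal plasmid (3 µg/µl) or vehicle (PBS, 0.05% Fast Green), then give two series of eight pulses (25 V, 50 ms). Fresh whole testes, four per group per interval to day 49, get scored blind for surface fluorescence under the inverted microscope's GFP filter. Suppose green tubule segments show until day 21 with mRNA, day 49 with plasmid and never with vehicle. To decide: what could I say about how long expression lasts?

Electroporation moves nucleic acid from the tubule lumen into the surrounding epithelium, so expression appears as green lengths of tubule. The mRNA is translated until it is degraded, after which fluorescence fades as GFP turns over or labelled germ cells are shed. An episomal plasmid can keep supplying new transcripts for as long as it is retained and active, particularly in long-lived, non-dividing Sertoli cells.

Testis does have some natural fluorescence in the GFP channel, notably from interstitial Leydig cells and macrophages. Could that be mistaken for lingering expression? It would have to look like green tubule segments, and it would then also be scored in vehicle testes, which receive the same dye, injection and pulses and are examined blind at the same intervals. None was positive at any time. Background also would not explain why the signal ends in one nucleic acid group and continues in the other. The segments can be read as GFP.

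I can therefore say that mRNA gives detectable reporter fluorescence for about three weeks, with the signal falling below detection between day 21 and the next sampling point. Plasmid gives detectable fluorescence for at least seven weeks. Its endpoint is unknown, because it was still positive when sampling stopped. These times describe GFP visible at the testis surface, and the mRNA itself may be gone well before its protein. Since each interval uses different testes, I will report the number positive out of four at each one.

At these doses, 3 µg of mRNA and 30 µg of plasmid, mRNA expression is transient, and the plasmid signal outlasts the last positive mRNA time point by at least four weeks.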